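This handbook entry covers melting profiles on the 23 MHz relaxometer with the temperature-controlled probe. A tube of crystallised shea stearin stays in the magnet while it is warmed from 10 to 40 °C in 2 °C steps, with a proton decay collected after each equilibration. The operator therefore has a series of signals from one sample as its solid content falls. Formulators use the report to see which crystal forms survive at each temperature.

1. **Acquire about 100 µs of free induction decay (FID) and continue with CPMG echoes until the liquid has decayed.** The echoes help tell oil from semisolid material.

2. **Do not assign a single function to each phase.** One damped sinc tends to leave β/β′ signal unexplained, and the α Gaussian takes it up. Late in melting, absent α can then appear to be the main solid. Distrust older fits with α time constants of 8–10 µs.

3. **Confine α to exp[−½(t/T)²] at 20 equally spaced T values between 11 and 13 µs.** This limits its ability to mimic faster crystal decays.

4. **Give β/β′ two families.** Use exp[−½(Bt)²]·sin(At)/(At) at 40 equally spaced A values between 0.145 and 0.190 rad/µs, plus exp(−t/T) at 100 log-spaced times between 17 and 45 µs. The latter accommodates crystal signal that does not oscillate.

5. **Add 100 log-spaced exponentials for semisolid (50 µs–2 ms) and 100 for liquid (2 ms–1.2 s).** Material of intermediate mobility needs its own class.

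6. **Calibrate B on this probe.** Minimise the residuals for a well-tempered sample and lock the value, normally around 0.060–0.067 µs⁻¹, so that every temperature uses identical shapes.

7. **Fit each complete decay by non-negative least squares.** Free only the amplitudes. Report class totals divided by the grand total, merging the β/β′ families and showing semisolid separately. The measurement cannot distinguish β from β′.

8. **Cross-check the dominant form.** Fit only the FID with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), keeping every parameter positive and free. Compute M₂ = 1/T² + A²/3, which drifts less with temperature than a simple decay time. Values near 0.007 µs⁻² indicate α, whereas 0.014–0.016 µs⁻² indicates β/β′.

9. **Repeat with fresh tubes and verify selected temperatures by diffraction.** Scatter reaches several percentage points when little solid remains. The windows have limited support, from cocoa butter near 20 MHz, and can misassign signal in either direction. Label the results semi-quantitative.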